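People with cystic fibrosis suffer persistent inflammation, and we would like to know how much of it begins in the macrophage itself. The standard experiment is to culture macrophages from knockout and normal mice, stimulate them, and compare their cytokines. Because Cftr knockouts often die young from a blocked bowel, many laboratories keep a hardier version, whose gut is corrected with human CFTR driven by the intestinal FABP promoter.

A promoter's name does not guarantee where it acts. Macrophages from these mice express human CFTR as well, so a normal response cannot tell you that they manage without it. How much function it restores is still uncertain. Take your cells from knockouts without the rescue gene or, if too few survive, delete Cftr with LysM-Cre, keeping Cre-matched controls and measuring the deletion. Then examine RNA and protein in the macrophages themselves, with assays covering both species. A mouse-only test can certify a knockout that still makes CFTR.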